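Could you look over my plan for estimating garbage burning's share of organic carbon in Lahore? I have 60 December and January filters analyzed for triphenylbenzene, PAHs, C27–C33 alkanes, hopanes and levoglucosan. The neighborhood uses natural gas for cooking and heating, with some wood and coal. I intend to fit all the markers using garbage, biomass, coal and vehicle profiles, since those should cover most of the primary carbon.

Add natural gas to your base run, even without a unique tracer. Its carbon is slight but can be PAH-rich, and garbage may swell to cover those PAHs if gas is missing. Triphenylbenzene is only one constraint and can be outweighed.

Next, remove only gas and compare every source, watching for overpredicted triphenylbenzene. Garbage may climb by roughly half, though evidence for that size is thin, so report your own difference. Neither similar fit statistics nor less unapportioned carbon justifies dropping a fuel your neighborhood burns.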